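At about 50 kilodaltons, an antibody fragment made from two heavy chains weighs nearly the same as the proper version, made from one heavy and one light. Cultured cells sometimes secrete both. They stick to the same purification resin and look alike on a gel, but only one binds its target.

Brewing chemists have their own double. A marker of mouldy malt has precisely the mass of a well-known plant compound, and gives itself away when broken into pieces, because one oxygen sits elsewhere. Measure only what two molecules share, and you will tend to see the one you already know.

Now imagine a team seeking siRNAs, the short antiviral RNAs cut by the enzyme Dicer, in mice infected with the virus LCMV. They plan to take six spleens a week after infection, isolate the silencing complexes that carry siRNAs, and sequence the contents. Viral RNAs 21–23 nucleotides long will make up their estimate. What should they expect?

Length is doing the identifying here, as mass did above, so any double will be counted too. LCMV supplies one. Infected spleens abound in snippets from the front, or 5′, ends of viral RNAs, apparently produced largely without Dicer. Most measure 20 nucleotides, but some are long enough to qualify, and they come along when silencing complexes are purified. The team should expect an overestimate, of uncertain size, of this antiviral defence.

Fortunately, the snippets start with an extra letter, a G absent from the viral template. The team should use soft-clipped alignment, which lets up to three end letters go unmatched, while still counting those letters towards length. Reads starting at a viral end with that G then get their own column. Other reads from the ends should stay in the estimate, because likely siRNAs crowd into the same places.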